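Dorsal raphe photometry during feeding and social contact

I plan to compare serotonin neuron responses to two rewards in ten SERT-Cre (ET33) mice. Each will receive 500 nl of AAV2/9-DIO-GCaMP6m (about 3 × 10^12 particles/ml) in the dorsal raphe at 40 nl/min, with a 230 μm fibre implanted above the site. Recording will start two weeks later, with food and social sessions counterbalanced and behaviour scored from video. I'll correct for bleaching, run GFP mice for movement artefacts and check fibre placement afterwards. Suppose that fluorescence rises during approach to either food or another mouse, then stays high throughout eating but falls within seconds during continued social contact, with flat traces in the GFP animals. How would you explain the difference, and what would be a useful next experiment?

Let's put the timescales side by side. GCaMP6m decays in roughly a second, so a brief burst cannot explain elevation throughout eating, while a fall over seconds can follow declining activity. Bleaching takes minutes or longer. Saturation might flatten the feeding peak, but would still mean high calcium, and flat GFP traces argue against movement.

Could we be recording other neurons? We deliver about 1.5 billion particles, so some leak is possible. However, adult injection avoids labelling cells that expressed the transporter only during development, and leak is usually faint. A few dim cells are unlikely to outweigh the many bright serotonin neurons beneath the fibre. We can confirm this with TPH2 staining when checking placement.

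Our likeliest explanation is a real difference in population activity. Both approaches engage these neurons, but each mouthful renews the reward, whereas the novelty or value of continued contact fades quickly. Next, we could introduce a new partner once the signal falls, compared with reintroducing the same one, and record feeding in hungry versus sated mice, matching bout lengths. Recovery specific to the new partner would support social habituation, recovery with either would suggest a response to contact onset, and a weaker plateau when sated would support tracking of current reward value.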